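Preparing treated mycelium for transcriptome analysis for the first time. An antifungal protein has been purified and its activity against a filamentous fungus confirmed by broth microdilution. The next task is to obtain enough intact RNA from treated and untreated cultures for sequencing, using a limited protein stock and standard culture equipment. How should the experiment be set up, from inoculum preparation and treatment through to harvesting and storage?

Treat young mycelium briefly in small cultures, which saves protein and keeps RNA intact.

- Inoculate 10 mL of your assay medium with fresh spores at 10^6/mL and shake for about 16 hours at the usual growth temperature.
- Pilot 0.25, 0.5, 1 and 2 times the MIC, choosing a sublethal dose. Do a trial extraction too.
- Add protein or matching buffer for 60 minutes, using four independent replicates each. If protein is tight, use 3 mL in six-well plates.
- Filter, blot and freeze in liquid nitrogen within a minute, then store 50 to 100 mg portions at -80 °C.
- Grind frozen and use a plant RNA kit with DNase, aiming for 1 µg with a RIN above 7.

Process treated and control pairs together to avoid confounding batch effects.

To study continuous exposure from inoculation instead, first titrate from MIC/16 to MIC/1,000 in your final flasks and weigh the harvest, since some antifungal proteins prevent growth in shaken cultures far below their microplate MIC.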